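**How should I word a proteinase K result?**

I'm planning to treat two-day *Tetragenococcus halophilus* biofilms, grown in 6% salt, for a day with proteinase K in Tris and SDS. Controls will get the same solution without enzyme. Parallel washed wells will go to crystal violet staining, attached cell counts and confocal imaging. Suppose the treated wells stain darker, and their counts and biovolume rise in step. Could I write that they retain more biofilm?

Your cell counts and confocal biovolume settle this, because neither relies on crystal violet.

Had you only the stain, I would object. In this organism under your conditions, proteinase K from a stock with SDS raises staining, as does periodate. Since colour depends on dye uptake as well as on the quantity surviving the wash, a darker well by itself cannot demonstrate more biofilm.

In the outcome you describe, though, there would also be more attached cells occupying more volume. Extra dye binding cannot produce either result. Your control also contains the SDS, so the enzyme is the only difference between the groups.

Analyse it in the ordinary way. Subtract the blank from the absorbances, compare treated and control wells for each of the three measurements, and present them side by side with their variation among replicates. State the buffer composition in the legend so that readers can see the match. If all three rise together, then yes, write that the treated wells retained more biofilm.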